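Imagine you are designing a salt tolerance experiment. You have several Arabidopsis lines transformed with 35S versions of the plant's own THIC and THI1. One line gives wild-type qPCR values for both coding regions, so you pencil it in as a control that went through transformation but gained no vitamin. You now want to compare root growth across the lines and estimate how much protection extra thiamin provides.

Your estimate depends on that control, and it could be among the richest lines you own. With both transgenes present, free thiamin can exceed the wild-type amount tenfold while overall transcript levels look untouched. Why? Your primers see every copy, and the plant appears to quiet its originals. THIC has a riboswitch for this purpose. THI1 has none, yet can fall too. If your control is full of thiamin, a real benefit could vanish from the comparison.

So assign groups after two measurements, made on the same plates at a fixed hour. First, detect each transgene's RNA through a region only the construct supplies, making sure wild type reads blank. Second, use LC–MS/MS to resolve free thiamin, the monophosphate and the pyrophosphate. Keep those numbers apart, because the pyrophosphate normally makes up about nine tenths of the pool and may change little.

The native repression is an inference, which you can check by amplifying a native-only untranslated region. Then use an empty-vector control with verified normal vitamin levels, and relate root growth to what each line actually contains.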